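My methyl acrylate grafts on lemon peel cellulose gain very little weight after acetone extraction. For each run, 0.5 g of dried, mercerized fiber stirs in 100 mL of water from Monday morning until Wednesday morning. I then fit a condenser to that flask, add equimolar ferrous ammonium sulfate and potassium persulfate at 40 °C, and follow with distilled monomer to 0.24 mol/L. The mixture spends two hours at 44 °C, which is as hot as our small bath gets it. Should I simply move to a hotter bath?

Yes, raise the temperature. Very low grafting often arises when dried cellulose goes directly into the reaction, probably because its pores are still closed. Yours has already spent two days stirring in the reaction water, so a missing soak is not the cause. Your reaction is, however, more than ten degrees below the working range, and that alone can leave you with almost no graft.

Keep the initiator step at 40 °C for 10–15 minutes. Add the monomer slowly in the fume hood, then hold the mixture at 55–65 °C for the full two hours, reading the temperature inside the flask. Leave the water volume and iron ratio as they are. Air is acceptable with the condenser on.

Wash the product with water, Soxhlet-extract it with acetone for 72 hours, and dry it. Divide the mass gained by the starting dry mass and multiply by 100 to get percent grafting. If duplicate runs remain poor at the higher temperature, look next at the persulfate dose, raising the iron along with it.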